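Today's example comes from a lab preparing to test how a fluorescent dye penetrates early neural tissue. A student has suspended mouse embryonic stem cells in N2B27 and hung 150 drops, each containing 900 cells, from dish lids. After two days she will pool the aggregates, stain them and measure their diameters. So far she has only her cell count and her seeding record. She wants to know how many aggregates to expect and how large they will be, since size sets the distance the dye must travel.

What catches an experienced eye is that these drops contain serum-free N2B27. You probably want to answer 150 aggregates, each founded by 900 cells. That reasoning works for drops with serum and LIF, and for N2B27 in round-bottomed wells. Her drops, however, will typically hold several unequal aggregates apiece. She could have a few times more objects than she expects, with shorter and more varied distances for the dye to cross.

So what should she do? First, shortly before pooling, she photographs about ten undisturbed drops and counts every aggregate. Call the mean per drop k. She has to measure it, because the evidence for this behaviour is thin and qualitative, and we do not know which ingredient is responsible.

Second, she predicts her harvest as 150 × k × the fraction she recovers. The average aggregate started with at most 900/k cells. For equal spheres, diameter scales as k^(-1/3), so if k were three, each would be about 69% as wide as a lone aggregate. Real ones will be unequal, so this is only a guide.

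Third, she uses those photographs to choose her magnification, number of fields and debris cutoff. The small aggregates stay in. Dropping them would make her material look larger and more uniform than it is.

Fourth, she reports the counts per drop and the whole diameter distribution.

Finally, she compares the pooled count with her prediction. If it falls far short, she looks for loss, fusion or too high a cutoff, even if it comes to a reassuring 150.

And if the dye test needs matched sizes? Then she should seed counted cells into non-adherent, round-bottomed 96-well plates, confirm one aggregate per well at 48 hours, and keep them apart so they cannot fuse.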